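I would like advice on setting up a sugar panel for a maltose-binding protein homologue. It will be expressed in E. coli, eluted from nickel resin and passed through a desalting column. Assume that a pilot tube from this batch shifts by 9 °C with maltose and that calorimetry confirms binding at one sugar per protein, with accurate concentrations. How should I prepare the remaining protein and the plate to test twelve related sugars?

Use the remaining protein as it is. Exhaustive dialysis is the next step when a binding protein responds to nothing, since ordinary preparations can conceal a real ligand, possibly through host carryover or contamination. Your batch responds strongly to maltose and has a stoichiometry of one, so more dialysis would gain you little.

1. Adjust the protein to 20–40 µM in your desalting buffer.
2. Make each sugar at 10–20 mM in that same buffer.
3. Combine 20 µL of protein, 2 µL of 5× SYPRO Orange and 2.5 µL of sugar per well. This gives about 1–2 mM sugar.
4. Include replicate wells, with maltose as the positive control and buffer in place of sugar as the reference.
5. Run the temperature ramp and subtract the reference melting temperature from each sugar's value.

Flat wells beside a strong maltose response suggest selectivity, which calorimetry can check. Avoid ranking affinities by shift size. Run the plate with this batch, and take sugars that shift it by more than about 2 °C to calorimetry.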